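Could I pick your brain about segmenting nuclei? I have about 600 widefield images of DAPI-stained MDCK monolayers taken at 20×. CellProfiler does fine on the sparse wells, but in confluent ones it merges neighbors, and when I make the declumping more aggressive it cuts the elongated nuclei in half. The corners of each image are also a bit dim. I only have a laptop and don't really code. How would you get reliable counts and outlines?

I'd switch to StarDist in Fiji. Its pretrained model separates touching nuclei well, copes with elongated ovals, and runs on a laptop without coding. Enable the StarDist, CSBDeep and TensorFlow update sites, then work through these steps:

- Correct the dim corners first. In CellProfiler, run CorrectIlluminationCalculate across all images with heavy smoothing, divide by the result using CorrectIlluminationApply, and save 16-bit TIFFs.
- Try ten images spanning sparse to confluent with the "Versatile (fluorescent nuclei)" model at its defaults. Lower the probability threshold from about 0.5 if it misses dim nuclei, or raise it if it counts debris. If large nuclei split, downscale twofold.
- Compare against hand counts in several crops of about 100 nuclei, including corners. Aim for agreement within 5%, and inspect the outlines, because splits and merges can cancel out.
- Fix the settings and process everything. You can avoid macros by opening about 50 images as a stack, setting them as time frames, and saving the label output as an image sequence.
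- Load those labels into CellProfiler as objects for counts, measurements and outlines, treating border nuclei consistently.

If your nuclei are bent or lobed, Cellpose handles those shapes better and has a graphical interface, though it's slower on a laptop. Whichever you choose, use it for the sparse wells too, so the method doesn't change with density.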